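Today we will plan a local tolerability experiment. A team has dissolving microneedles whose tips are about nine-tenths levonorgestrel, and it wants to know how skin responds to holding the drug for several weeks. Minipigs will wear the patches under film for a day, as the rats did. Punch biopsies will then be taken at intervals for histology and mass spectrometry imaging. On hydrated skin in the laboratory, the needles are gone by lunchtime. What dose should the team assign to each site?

Notice that nine-tenths of each tip is a drug that hardly dissolves in water. In a living minipig, such tips can remain on the backing for days, perhaps because the skin is thick and does not sweat under the film. Peel the patch off tomorrow and you may remove nearly the whole dose. Your reassuring histology would then describe almost undosed skin.

So you establish wear before assigning a dose. Give separate animals the finished patch and film for one, two or three days. Look for remaining tips under the microscope, confirm penetration by imaging if available, and extract the patches, films and surface swabs. Whatever is missing sets only an upper limit.

Measure unabsorbed drug in the biopsies. Follow plasma closely around removal, daily that week and weekly afterward, and divide its dose-normalized area by the intravenous equivalent to find the fraction absorbed.

You want the briefest tolerated wear giving vanished tips, steady residuals and lasting exposure. Experience here is narrow, so let those observations decide whether two days is enough.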